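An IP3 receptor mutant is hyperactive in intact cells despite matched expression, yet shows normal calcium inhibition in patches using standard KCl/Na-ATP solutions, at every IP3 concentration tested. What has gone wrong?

Probably nothing has failed, but my first suspect is the ATP in your pipette. Free ATP tunes the receptor's calcium sensitivity, and magnesium binds most cellular ATP. Millimolar Na-ATP without magnesium is therefore saturating and can hide weakened inhibition, even when you vary IP3.

Compare both channels at 100 µM and 5 mM ATP, recalculating free calcium and sampling well above 10 µM. The lower level is near the type 1 receptor's EC50, so adjust it for other subtypes.

This may not apply to every mutant. Magnesium itself inhibits the receptor, so also compare both channels in 3 mM MgATP with about 1 mM free magnesium.

Next, the mutation may enhance activation while leaving inhibition intact. Measure open probability at 50 to 200 nM calcium with low and zero IP3.

Otherwise, patching may lose a partner such as calmodulin or IRBIT, or a phosphorylation. If hyperactivity disappears in washed, permeabilized cells despite magnesium, try adding back cytosol with phosphatase inhibitors.

If those comparisons all match, check store loading with ionomycin in calcium-free medium and test independent clones, since fuller stores or greater IP3 production can mimic a hyperactive receptor.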